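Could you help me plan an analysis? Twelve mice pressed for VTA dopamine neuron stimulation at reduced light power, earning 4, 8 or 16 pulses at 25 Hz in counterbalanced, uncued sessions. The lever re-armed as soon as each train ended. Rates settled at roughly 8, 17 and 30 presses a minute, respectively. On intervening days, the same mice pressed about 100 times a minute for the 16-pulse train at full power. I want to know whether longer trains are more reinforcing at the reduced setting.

A quick reading of immediately re-armed sessions can wrongly call different trains equal, because mice may press at their physical limit for all of them. That is when a lockout of about 1 s after train offset helps. Your mice, however, can manage about 100 presses a minute, and your highest test rate is under a third of that. Pressing speed is not limiting the comparison, so analyze the sessions you have in the usual way.

1. Take the same settled window from every session, such as the last five minutes. Average repeated sessions so that each mouse contributes one count per train length.
2. Plot each mouse's three counts with its full-power count alongside. Labs get mixed results with these schedules, so your own animals are the right check on the available range.
3. Square-root transform the counts and run a repeated-measures ANOVA with train length as the within-mouse factor. Inspect the residuals and correct for nonsphericity if needed.
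4. Compare 4 with 8 pulses and 8 with 16 using paired tests, adjusting for the two comparisons. Report the differences with confidence intervals.
5. Repeat the analysis without presses made during stimulation, since longer trains leave more time for those. Duration is (pulses − 1)/frequency + pulse width, so with 10 ms pulses your trains would last 0.13, 0.29 and 0.61 s.
6. Note that five minutes allows about 300 divided by that duration in trains. The shortest train is the most available, so lack of opportunity cannot explain its low rate.

If the ordering holds through these steps, report that longer trains are more reinforcing at this power and frequency. Keep the claim to that setting, because brighter light could push all three toward maximal pressing. Adding a wait to the present experiment would cost sessions and might drive already modest rates to the floor.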